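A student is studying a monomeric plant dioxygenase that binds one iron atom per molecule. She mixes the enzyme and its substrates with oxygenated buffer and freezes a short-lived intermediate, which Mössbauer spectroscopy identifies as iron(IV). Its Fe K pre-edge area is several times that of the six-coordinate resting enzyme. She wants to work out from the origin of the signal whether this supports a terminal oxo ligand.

Start with the 1s→3d transition, which is dipole-forbidden at a centrosymmetric iron. Short, unevenly arranged bonds mix 4p character into 3d, raising the oscillator strengths f and hence the area kΣf, where k is a calibration constant. A large area therefore implies distortion.

In a diiron site, unequal oxo bridges can supply that distortion without a terminal oxo, so Fe–Fe distance and Mössbauer equivalence must decide. This enzyme has only one iron, so no such bridges exist. The usual inference follows, and she can report the intense pre-edge as support for terminal Fe(IV)=O.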